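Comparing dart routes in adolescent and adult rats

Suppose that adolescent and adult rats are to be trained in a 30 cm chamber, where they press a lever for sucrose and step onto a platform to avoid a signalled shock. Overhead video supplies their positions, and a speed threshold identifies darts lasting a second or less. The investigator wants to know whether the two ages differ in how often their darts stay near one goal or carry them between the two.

The zone label of a brief dart depends on how much of the surrounding track is counted. In rat platform avoidance, one extra second on each side can leave a large group difference in single-goal darts undetectable, while other differences emerge. Labelling only from onset to offset locates the fast movement, but does not show where the rat started or went next. A comparison of routes therefore takes four steps.

1. Label each dart, from onset to offset, as touching the platform alone, the lever alone, both or neither.
2. Keeping the same darts and zone boundaries, assign a second label from the track running from 1 s before onset to 1 s after offset.
3. Calculate each animal's share of darts in the four categories, and compare the ages separately under each window.
4. Present both comparisons and identify the conclusions that change. Some may stand, as a difference in darts touching neither goal can do.

Two explanations for the sensitivity are possible. The threshold may isolate the quickest portion of a journey, making travel between goals resemble activity at one of them. Alternatively, the wider window may combine unrelated movements, such as a lever visit and a later dart on the platform. The procedure is the same in either case, and it does not distinguish between them.

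The second label should not be treated as a correction of the first. Widening a window never removes a zone, and the wider stretch may contain part of a trip, a complete trip or several movements. To call a dart part of a trip, verify on the track or video that it falls within one continuous movement between goals.

Use the original bouts for dart counts, peak speeds and maps of fast movement. Support any statement about where adolescents and adults go with the results from both windows.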